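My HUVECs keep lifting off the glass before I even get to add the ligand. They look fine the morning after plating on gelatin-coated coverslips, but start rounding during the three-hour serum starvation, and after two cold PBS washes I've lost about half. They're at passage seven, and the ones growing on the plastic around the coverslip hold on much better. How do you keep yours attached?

Crosslink the gelatin and make the starvation gentler. Plain gelatin holds poorly on glass, which explains why the cells on plastic do better, and starvation followed by cold washes finishes them off.

1. Coat acid-washed coverslips with 0.5% gelatin for 30 minutes, then treat with 0.5% glutaraldehyde for 10 minutes. Quench with 100 mM glycine for 30 minutes and wash five times in sterile PBS. Alternatively, use 10 µg/mL fibronectin for an hour at 37 °C, which is simpler and avoids autofluorescence.
2. Give the cells two days to reach near confluence.
3. Starve in endothelial basal medium with 0.5 to 1% FBS, for only one to two hours if your baseline signalling allows.
4. Wash with warm HBSS or PBS containing calcium and magnesium, which their adhesion needs, pipetting down the wall. If ligand binding must be cold, chill them in HEPES-buffered medium with 0.1% BSA.

Compare both coatings with and without 1% serum in one plate, checking after starvation and after washing to see where any loss occurs. Passage seven is getting late for HUVECs, so if they still round up, thaw a vial at passage two to five.

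Since yours already like plastic, tissue culture treated polymer coverslip chambers are a good fallback, and they work with oil objectives.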